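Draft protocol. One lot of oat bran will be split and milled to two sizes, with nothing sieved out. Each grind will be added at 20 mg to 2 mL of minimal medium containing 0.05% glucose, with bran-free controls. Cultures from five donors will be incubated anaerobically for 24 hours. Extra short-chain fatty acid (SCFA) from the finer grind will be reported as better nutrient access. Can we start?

Comments. Most reviewers would ask whether the grinds differ in composition, but both contain the whole of the same lot.

My concern is that the control removes an object in order to test its chemistry. Whatever the object does merely by being there is then counted as chemistry. In test-tube protein tagging with a shortened form of the enzyme HUWE1, a carrier protein can be required even when it cannot carry the tag, for unknown reasons. Leaving it out makes it look active.

Here the chemistry is feeding, and milling also changes the physical surroundings of the microbes. You could therefore overstate nutrient access. Particles with no food value can modestly increase SCFA, and fine ones more than coarse, even over 24 hours in 5% glucose. Findings vary between labs, so check yours before interpreting the bran.

1. Wash glass beads matching both grinds, and dispense several masses from 0 to 500 mg per tube.
2. Give all these tubes 5% glucose, because starvation would conceal a physical effect.
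3. Inoculate at 1% from the same five donor cultures, and incubate beside the bran.
4. Test bead size and mass within donors, then compare the bead and bran size effects at similar surface area.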